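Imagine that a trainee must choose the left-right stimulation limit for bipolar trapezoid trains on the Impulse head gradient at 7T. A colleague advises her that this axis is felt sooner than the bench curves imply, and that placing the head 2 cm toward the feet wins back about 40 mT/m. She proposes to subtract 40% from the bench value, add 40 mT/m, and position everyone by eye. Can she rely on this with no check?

Is the colleague right?

Yes. In the scanner, this axis stimulates the face well below bench and simulated thresholds, and moving 2 cm footward gains about 40 mT/m.

Can her arithmetic set the limit?

No. The 40% is a rough allowance at 300 µs. Thresholds also depend on age, and a 1 cm positioning error shifts them by about 20 mT/m.

What should she do?

She should measure first sensation in the scanner across the intended ages, verify position on localizers, and set the limit at the deepest position she will use.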